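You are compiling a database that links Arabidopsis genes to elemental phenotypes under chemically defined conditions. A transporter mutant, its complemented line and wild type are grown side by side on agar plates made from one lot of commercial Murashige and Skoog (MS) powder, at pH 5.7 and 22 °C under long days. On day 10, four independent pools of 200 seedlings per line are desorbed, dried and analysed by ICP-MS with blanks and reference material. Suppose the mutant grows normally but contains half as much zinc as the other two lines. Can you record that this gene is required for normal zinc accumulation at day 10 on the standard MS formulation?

We can start with whether the difference is real. Four independent pools, desorption, blanks and reference material make noise, surface zinc or analytical error poor explanations for a twofold change. Normal growth argues against dilution by biomass, and complementation ties the effect to the gene. So the gene matters on these plates.

To get from there to the proposed entry, we must assume that the plates contain what the MS recipe specifies, and that anything else in them is irrelevant. Yet we have tested one lot of powder, set with agar, a seaweed product whose mineral content varies between products and batches. Stray zinc is unlikely to matter much against the roughly 30 µM in MS. Elements that the recipe omits or supplies only in traces are another matter, since impurities can dominate their supply. Copper, for example, is specified at just 0.1 µM.

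Suppose the transporter normally exports or sequesters one such metal, and these plates carry a few micromolar of it. The mutant would accumulate it in the root cytosol, where it could depress zinc uptake without visibly slowing growth. Wild type and the complemented line would handle it and keep normal zinc. We would see exactly this result, although on clean MS all three lines would be identical. Growing them side by side cannot expose that interaction, because every replicate shares the medium, and the ICP-MS blanks only check the measurement.

We have no evidence that this happened, and a direct role in zinc transport may well be right. But the database is meant to link phenotypes to defined chemistry, and dependence on an unlisted ingredient remains a real risk. We should hold the standard MS entry until the difference recurs on medium made from independently sourced, high-purity salts with a different, washed gelling agent.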